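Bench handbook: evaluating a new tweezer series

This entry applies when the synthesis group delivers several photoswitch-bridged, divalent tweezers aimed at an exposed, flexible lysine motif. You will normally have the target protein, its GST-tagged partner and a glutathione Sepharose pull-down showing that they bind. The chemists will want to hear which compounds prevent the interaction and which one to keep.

1. Use solution anisotropy with a dye-labelled motif peptide. These tweezers can adsorb to Sepharose, so pull-downs can overlook good inhibitors.
2. Titrate partner into 50 nM peptide to saturation, because you need a baseline KD.
3. Preincubate fresh peptide with each compound at 20 µM, since displacing a tight complex may fail.
4. Titrate partner containing matching peptide and compound, to prevent dilution.
5. Fit the quadratic binding equation and rank by apparent KD divided by baseline, because blockers weaken apparent binding. Report unresolved values as ties, since unsaturated curves give uncertain fits.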